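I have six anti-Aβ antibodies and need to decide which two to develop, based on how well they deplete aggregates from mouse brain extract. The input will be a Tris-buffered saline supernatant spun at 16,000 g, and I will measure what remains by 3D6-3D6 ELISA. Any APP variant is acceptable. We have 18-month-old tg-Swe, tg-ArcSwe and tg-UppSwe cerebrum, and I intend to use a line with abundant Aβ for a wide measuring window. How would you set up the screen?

Your window depends on the starting signal, so begin with tg-UppSwe. Despite having much less total Aβ, it gives the highest 3D6-3D6 signal of these lines at your age and spin. It gives the lowest after 100,000 g.

Bead-homogenise cerebrum at 1:5 in Tris-buffered saline and spin for one hour at 16,000 g and 4 °C. Find a working dilution against a wild-type blank. Mix the extract as you dispense it, as a precaution, and do not clarify it further. Magnetic beads let you remove the antibodies without another spin. Compare each depletion with an identically handled irrelevant-antibody control, and check that leftover antibody does not block 3D6.

Include candidates that stain plaques poorly, since they may still bind extracted aggregates. Report the outcome as depletion from a 16,000 g supernatant. Much of this signal sediments at higher speed, so it cannot support a claim about small oligomers.

Run the screen on tg-UppSwe extract and advance the two antibodies that deplete it best.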